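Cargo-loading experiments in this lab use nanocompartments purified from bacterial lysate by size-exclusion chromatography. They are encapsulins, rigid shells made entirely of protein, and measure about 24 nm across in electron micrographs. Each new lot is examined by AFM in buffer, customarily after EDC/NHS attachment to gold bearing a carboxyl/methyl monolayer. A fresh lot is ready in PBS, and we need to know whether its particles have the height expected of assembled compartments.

Use the customary gold chips. They become a concern with membrane-bound particles, which can spread, burst or be captured selectively, so that even volume-based diameters come out too low. For those samples we would begin with poly-L-lysine and glutaraldehyde on mica. Encapsulins are rigid and have no membrane, so their heights should depend little on which of these supports is used.

1. Rinse a monolayer-coated chip and scan a small area. Knowing what the blank looks like prevents you from counting dirt as protein.

2. Activate the chip with freshly prepared EDC and NHS in mildly acidic MES buffer for about 15 minutes. This turns surface carboxyl groups into esters that react with amines.

3. Rinse briefly and apply the sample at once, because the esters hydrolyze in water. Leave it for about 30 minutes in PBS. Avoid Tris and glycine, which would compete with the protein.

4. Wash thoroughly with PBS, since loose shells can stick to the tip and streak the image. Keep the chip wet to avoid drying artifacts.

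5. Image within a day in tapping mode with a soft cantilever, around 0.1 N/m. Use the lightest force that tracks the surface, because heavy tapping can dent or dislodge even a stiff shell.

6. Level the images on particle-free regions, so that the shells do not bias the baseline.

7. Measure the peak heights of about 100 separate particles from several fields. Height is the useful dimension, as the tip makes objects of this size appear too wide. Tally clumps separately so that they do not skew the result.

8. Compare the histogram with the electron microscopy diameter. A single peak near 24 nm supports proper assembly, while many much lower objects call for a check of the lot by chromatography. Record the heights as measured, with no adjustment for flattening.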